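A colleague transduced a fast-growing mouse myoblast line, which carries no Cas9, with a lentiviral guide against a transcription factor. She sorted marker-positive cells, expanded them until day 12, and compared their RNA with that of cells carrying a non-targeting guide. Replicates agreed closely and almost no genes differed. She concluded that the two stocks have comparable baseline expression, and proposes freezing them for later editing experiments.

Freeze the stocks as proposed. A quiet day 12 profile can mislead in an edited pool, where an early response may disappear as knockouts adapt or are outgrown. These cells have no Cas9, so there are no knockouts, and the comparison measures exactly the baseline she cares about. Her reading stands, and no earlier sample is needed. Timing will matter once she adds Cas9. Fading is not seen consistently across labs, so she should check for it then with a short time course around day 4.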